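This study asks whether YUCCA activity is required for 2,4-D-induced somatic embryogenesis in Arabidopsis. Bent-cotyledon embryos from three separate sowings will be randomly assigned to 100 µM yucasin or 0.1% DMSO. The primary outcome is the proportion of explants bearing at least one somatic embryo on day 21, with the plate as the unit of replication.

Both arms will spend one day on inhibitor-free induction medium before transfer to their assigned plates. Starting yucasin at dissection can kill all explants, which would mimic a complete block even with healthy controls. As this risk is only thinly documented, we will record survival and growth on every plate and report them separately from the primary outcome. A plate without embryos will count as evidence of inhibition only if its explants remained alive. Any plate treated from dissection without a survival record will be declared inconclusive and repeated with the delay.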